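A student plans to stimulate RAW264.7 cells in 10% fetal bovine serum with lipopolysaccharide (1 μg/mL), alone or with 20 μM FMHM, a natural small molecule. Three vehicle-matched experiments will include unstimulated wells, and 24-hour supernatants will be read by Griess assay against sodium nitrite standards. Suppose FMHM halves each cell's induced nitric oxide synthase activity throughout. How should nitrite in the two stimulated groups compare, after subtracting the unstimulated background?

Lipopolysaccharide induces nitric oxide synthase in RAW264.7 cells over several hours. The nitric oxide is quickly oxidised, and a fairly constant fraction accumulates in the medium as nitrite, which the Griess reagents turn into a pink dye read near 540 nm. Within the range of the standards, the 24-hour reading therefore reflects output per cell, summed over the cells and the time they were active. Subtracting the unstimulated wells removes basal production and any nitrite in the medium and serum.

Because cell number enters that sum, one might wonder whether FMHM could lower nitrite by killing cells. It would have to remove a substantial share of them early enough to affect production, since even a 10% loss from the outset would only move the result from 50% to 45% of the control. Nothing given suggests such damage, and we are told that the compound halves the activity in each cell, so there is no need to invoke toxicity to predict a fall. Both groups also share the same vehicle, serum and stimulus.

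**The FMHM group should therefore contain about half as much background-subtracted nitrite as the group given lipopolysaccharide alone.** For illustration, if unstimulated wells read 2 μM and stimulated wells read 42 μM, the treated wells should read about 22 μM, giving corrected values of 40 and 20 μM. Absolute concentrations may vary among the three experiments, but the ratio should stay near 0.5.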